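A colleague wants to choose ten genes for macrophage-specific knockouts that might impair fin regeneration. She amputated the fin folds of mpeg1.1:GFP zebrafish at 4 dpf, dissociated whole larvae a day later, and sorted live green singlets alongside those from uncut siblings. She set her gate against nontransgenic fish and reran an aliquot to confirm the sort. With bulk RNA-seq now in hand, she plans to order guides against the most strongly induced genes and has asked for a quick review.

Hold the order until the candidates have been traced to macrophages. Even at 5 dpf, this sort also collects metaphocytes, dendritic-like cells, NK-like cells and neutrophils. They transcribe *mpeg1.1* themselves, so they pass both of her checks.

Each measured value is (1 − f)M + fC, with M and C the expression in macrophages and other cells, and f the other cells' share of RNA. If amputation raises f, a neutrophil gene can top her ranking without being induced, and deleting it in macrophages would test the wrong cell.

She should first inspect her libraries for metaphocytes (*cldnh*, *epcam*, *prox1a*), dendritic-like cells (*flt3*, *spock3*, *hepacam2*), NK-like cells (*eomesa*, *gata3*), neutrophils (*mpx*, *lyz*) and an unidentified population (*rbp4*, *sparc*, *col1a2*). A dependable ranking then needs independent evidence of identity:

1. Add a red *mfap4* reporter and, ideally, a third color for neutrophils. Avoid *irg1/acod1*, which can miss about half of responding macrophages.
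2. Digest with cold trypsin on ice, including 1 µM actinomycin D through the washes to limit handling-induced transcription.
3. Prepare nontransgenic, single-color and fluorescence-minus-one controls.
4. Collect live, non-autofluorescent singlets carrying both macrophage colors and no neutrophil color.
5. Pilot qPCR for all five marker sets in double-positive, GFP-only and total GFP-positive cells. The markers should drop in double positives. Watch the dendritic-like set, since those cells may share the second reporter.
6. Count remaining contaminants by in situ hybridization or single-cell sequencing, look for macrophages lost to the GFP-only fraction, and then freeze the gates.
7. Screen the new libraries for markers of one population rising together.

This reporter combination is reasoned but unproven in her fish, so the pilot decides. If it fails, she should rank genes from single-cell data, summing macrophage counts per biological replicate. Her present ranking describes mpeg1.1-positive cells.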